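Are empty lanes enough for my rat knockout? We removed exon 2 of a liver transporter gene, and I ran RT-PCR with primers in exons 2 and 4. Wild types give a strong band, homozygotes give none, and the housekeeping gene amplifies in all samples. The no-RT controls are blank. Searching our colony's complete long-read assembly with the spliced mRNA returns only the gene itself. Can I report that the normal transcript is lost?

Yes, you can. This assay becomes misleading when a retrocopy, a spliced message reinserted elsewhere as DNA, is transcribed and supplies both primer sites. A true knockout can then show a normal-sized band. Your search of your own colony's genome found no such copy, so blank lanes are the expected result, and there is no need for diagnostic digestion or cloning. Report that the exon 2-containing transcript is undetectable, and show your controls. As usual, any claim about exon-skipped transcripts needs primers outside the deletion.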